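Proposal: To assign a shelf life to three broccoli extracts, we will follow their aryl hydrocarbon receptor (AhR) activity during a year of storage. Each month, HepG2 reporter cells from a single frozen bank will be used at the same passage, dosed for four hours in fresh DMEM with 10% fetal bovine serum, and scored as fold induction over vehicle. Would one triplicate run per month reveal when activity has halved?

Review: Most readers will fear drift in the cell line, but a single bank and fixed passage take care of that. My concern is that each time point is a ratio to cells sitting in a complex solution assumed to be inert. If the solution provides the input under study, the reference is partly dosed, and whatever you add gets too little credit. Plant physiologists understate nitrate's repression of root-nodule genes for this reason when their control plants are fed low nitrate.

Your counterpart to that feed is DMEM, which activates AhR. A month with high background would look like decay, and a month with low background could conceal it, so the shelf life could be wrong in either direction.

Fresh DMEM, even shielded from light, can yield around 200–300 times the reporter signal of phosphate-buffered saline (PBS). Bovine serum quenches anything from a third to almost the whole of it in nominally identical runs. Triplicates within a run cannot average that away.

Please move the four-hour exposure into warm calcium- and magnesium-free PBS after a gentle rinse, with matched solvent and a known agonist on every plate. Run several pilot days, and let their scatter set the monthly replication. At the first and last time points, also use pure adult human serum. Its background is nearly as low, but the extracts could rank differently there, so specify the fluid behind each claim.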